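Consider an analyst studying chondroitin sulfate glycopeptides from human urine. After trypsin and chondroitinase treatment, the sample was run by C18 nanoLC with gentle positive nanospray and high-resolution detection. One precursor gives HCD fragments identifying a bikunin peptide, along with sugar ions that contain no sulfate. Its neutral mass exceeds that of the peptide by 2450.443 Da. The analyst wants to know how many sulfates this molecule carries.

The precursor was weighed before it reached the collision cell. HCD strips sulfate extensively, whereas gentle positive ionization appears to remove little, so a negative-mode rerun is unnecessary for counting. Subtract the linker hexasaccharide and whole disaccharides from the excess mass until an integer number of sulfates remains. Three disaccharides fit: (2450.443 − 993.2809 − 3 × 379.1115)/79.9568 = 4. The molecule therefore has twelve sugars and four sulfates, provided none is really phosphate. Because supporting evidence comes from one setup, check for exactly coeluting precursors 79.9568 Da apart, which can signal source loss.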